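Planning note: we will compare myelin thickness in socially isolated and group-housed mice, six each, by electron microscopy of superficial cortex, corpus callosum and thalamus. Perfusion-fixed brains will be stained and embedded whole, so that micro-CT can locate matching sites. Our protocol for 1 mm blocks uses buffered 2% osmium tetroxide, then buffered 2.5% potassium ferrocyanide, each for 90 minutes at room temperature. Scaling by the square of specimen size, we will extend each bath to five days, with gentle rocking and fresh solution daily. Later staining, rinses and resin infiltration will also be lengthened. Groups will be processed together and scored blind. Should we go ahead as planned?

Five days is eighty times 90 minutes, which corresponds to a specimen about nine times thicker. That is reasonable for a mouse brain, so I accept the diffusion arithmetic. Rocking and daily changes should prevent bath depletion, and the later steps are being lengthened too.

But the chemistry does not slow down because the specimen is larger. Superficial cortex will meet each reagent almost at once and sit in it for five days, while the thalamus gets a later, shorter exposure. Prolonged osmication at room temperature can overoxidize tissue, extract protein and leave it brittle. Ferrocyanide then changes and can redistribute the deposited osmium, and I have no grounds to assume that eighty times the usual exposure is harmless. Fresh solution sustains these reactions. I could end up with a well-stained centre and damaged cortex, and micro-CT would not resolve the split lamellae or blurred boundaries that distort myelin thickness.

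Does processing the groups together rescue the comparison? It removes batch differences, and blinding removes scorer bias, but neither restores damaged sheaths. Exposure remains confounded with region. And if isolation changes myelin thickness or compaction, the two groups' sheaths need not distort equally, so I cannot count on the artefact subtracting out.

Cooling should slow the reactions more than diffusion, but that would be a new protocol needing its own validation. The only stated reason for keeping the brains whole is to match sites, and all three regions can be located from landmarks in coronal slices. Slices can also be scanned by micro-CT.

I would not go ahead as planned, because the risk of damaging the outer tissue in all twelve brains is substantial and avoidable. I would cut the fixed brains into ordered coronal slabs, take matched 1 mm blocks from the three regions, and use the established 90-minute baths.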